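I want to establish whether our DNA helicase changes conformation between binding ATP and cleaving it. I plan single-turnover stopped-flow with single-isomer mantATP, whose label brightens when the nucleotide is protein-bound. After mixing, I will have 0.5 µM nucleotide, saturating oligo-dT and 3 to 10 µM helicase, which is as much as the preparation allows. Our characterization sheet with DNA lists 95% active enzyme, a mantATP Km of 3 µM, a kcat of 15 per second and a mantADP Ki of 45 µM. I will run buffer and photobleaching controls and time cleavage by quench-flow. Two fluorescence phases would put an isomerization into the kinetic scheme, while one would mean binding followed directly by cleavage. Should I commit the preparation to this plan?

Let's see what the trace would look like with no isomerization at all. Your kcat/Km is 5 per micromolar per second, a lower limit on the association constant, so 3 to 10 µM helicase should bind nucleotide at 15 to 50 per second or faster. Cleavage must run at 15 per second or more. Those rates could be uncomfortably close, although stopped-flow can probably follow them.

Inactive enzyme hardly matters at 95% activity, and a sixfold or greater excess is adequate for roughly pseudo-first-order binding. The single isomer removes an obvious source of extra phases, and your controls cover bleaching.

But the label stays on the nucleotide after cleavage, so it also reports what happens to the product. Treating the 45 µM Ki as a dissociation constant, only about 6 to 18% of the mantADP remains bound at your enzyme concentrations. Fluorescence should therefore rise as mantATP binds and fall as mantADP leaves. I am fairly sure you would get two phases from the simplest mechanism, and neither optical control would remove the second.

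Could you count only rising phases instead? An additional rise would be interesting, but the decay could mask it, and bound product might differ in brightness from bound substrate. Nor would a single rise exclude an isomerization that is fast or optically silent. Holding the product on the enzyme would take hundreds of micromolar helicase, which you do not have. Quench-flow helps by locating cleavage in time, but with binding, chemistry and release overlapping across only a threefold concentration range, an extra step would probably be poorly constrained.

So I would not commit the preparation to counting phases. Spend a small portion on matched fluorescence and quench-flow runs at 3 and 10 µM, and fit them together to binding, cleavage and product release. Commit the rest only if that model reproducibly misses a signal change or lag preceding cleavage. If it fits, the conformational change remains unresolved, and you have kept most of your protein.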